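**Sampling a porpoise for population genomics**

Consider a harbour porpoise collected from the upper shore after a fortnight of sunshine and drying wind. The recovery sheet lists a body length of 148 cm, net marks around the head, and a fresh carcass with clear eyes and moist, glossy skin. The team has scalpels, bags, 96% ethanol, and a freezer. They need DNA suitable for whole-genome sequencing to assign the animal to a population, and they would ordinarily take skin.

Use skin, either frozen or placed in 96% ethanol, and bank some muscle if convenient. Skin usually supplies the most and cleanest DNA.

The choice changes in mummified carcasses, whose weathered skin can give abundant but fragmented DNA, making frozen deep muscle preferable when length matters. This porpoise is fresh and its skin is still moist, so the preceding fortnight's weather is no reason to change practice.

Because laboratories report differing results with these tissues, confirm fragment length on a gel during normal quality control, then sequence the skin extract.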